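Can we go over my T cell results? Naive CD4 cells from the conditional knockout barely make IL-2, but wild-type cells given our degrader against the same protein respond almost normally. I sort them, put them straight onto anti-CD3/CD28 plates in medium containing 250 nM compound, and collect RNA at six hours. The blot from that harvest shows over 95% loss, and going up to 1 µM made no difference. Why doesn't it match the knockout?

My best bet is that the protein is still there when the cells need it. You add degrader and stimulate together, but TCR signaling starts within minutes and Il2 transcription within about an hour, while degradation can take hours. Your blot only shows that the protein was gone by the end, and a higher dose won't necessarily remove it faster.

These are the explanations I'd consider, in order:

1. Degradation comes too late. Pretreat sorted cells with 250 nM until the protein is gone, then stimulate with compound still present. If that takes overnight, add about 5 ng/mL IL-7 to maintain survival, and rest the DMSO and knockout controls identically.
2. The knockout phenotype reflects the cells' history. CD4-Cre and Lck-Cre delete in the thymus, so the cells may have developed abnormally or gradually acquired chromatin changes. Test deletion in mature cells, using Cas9 RNP nucleofection followed by several days in IL-7, or an inducible Cre. Include Cre-only controls if you haven't already.
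3. A small surviving pool is sufficient. The unchanged result at 1 µM makes this less likely, but a resistant isoform or chromatin-bound fraction could escape both doses. Blot whole-cell SDS lysates beside knockout cells, ideally with an antibody against another region.

The quickest way to separate these is to blot resting cells after 0, 1, 2, 4, 6 and 16 hours of compound, then compare pretreatment, simultaneous addition, DMSO and knockout in one experiment. Save an aliquot for a blot at the moment of plating. Measure Il2 RNA at two and six hours, with secreted IL-2, CD69 and viability the next morning. A brief spin onto the coated plate helps synchronize activation.

If pretreatment reproduces the knockout, timing was the problem. If cells that start without detectable protein still respond, extend treatment to two or three days and try the mature-cell deletion. Normal IL-2 after both would point to a developmental effect.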